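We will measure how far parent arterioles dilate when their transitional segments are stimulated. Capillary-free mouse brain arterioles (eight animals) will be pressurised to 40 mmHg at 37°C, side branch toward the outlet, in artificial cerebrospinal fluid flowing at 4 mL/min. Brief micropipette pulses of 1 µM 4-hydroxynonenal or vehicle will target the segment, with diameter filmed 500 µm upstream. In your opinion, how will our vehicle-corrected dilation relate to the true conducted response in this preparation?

Let's follow the 4-hydroxynonenal from pipette to diameter trace. It reacts with thiols and amines, but ordinary artificial cerebrospinal fluid offers few, so a fresh solution should arrive largely intact. Some is diluted at the tip and some binds to the segment. Those losses set the stimulus strength, and whatever response follows is still real.

The remainder could reach our recording site and dilate it directly, which vehicle subtraction would not remove. However, diffusion over 500 µm takes minutes, roughly, while the flow carries each brief pulse toward the outlet, away from that site. We would need a substantial backward eddy to deliver an active dose. Travel through the lumen is also implausible, because a little reactive aldehyde would have to survive crossing the wall and then move against any leak flow.

Next, the signal travels along the wall and may decay, but that decay belongs to the conducted response we want. Finally, the pulse could nudge the vessel or its solvent could alter tone, and matched vehicle pulses account for both.

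We should therefore expect the vehicle-corrected dilation to closely match the true conducted response at 500 µm for this stimulus, with no appreciable inflation from drug spread.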